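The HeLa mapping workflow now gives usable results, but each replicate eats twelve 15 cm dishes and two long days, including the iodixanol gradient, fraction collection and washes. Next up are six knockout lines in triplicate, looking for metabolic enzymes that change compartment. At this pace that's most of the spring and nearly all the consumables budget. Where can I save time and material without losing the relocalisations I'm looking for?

Replace the gradient with differential pelleting, which usually needs two or three dishes and half a day per prep.

1. Lyse gently and collect five pellets at 1,000, 3,000, 5,500, 12,000 and 80,000 × g, plus cytosol, since many enzymes move on or off membranes. Closely stepped spins can also separate mitochondria from peroxisomes, probably by size.
2. Skip washes and digest 10 to 20 µg per fraction by plate-based SP3.
3. Use single-shot DIA to avoid TMT costs. If instrument time is tighter, fit wild type and two knockouts into each 18-plex.
4. Keep all three replicates, with a wild type in every batch, because they let you recognise real shifts.

Pilot wild type against your existing map first, ideally with a known relocalisation. Separation varies between labs, so check mitochondrial and peroxisomal markers, adding intermediate spins if they overlap. You may lose resolution among ER, Golgi and endosomes, and for peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion, so reserve the gradient or imaging for those hits.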